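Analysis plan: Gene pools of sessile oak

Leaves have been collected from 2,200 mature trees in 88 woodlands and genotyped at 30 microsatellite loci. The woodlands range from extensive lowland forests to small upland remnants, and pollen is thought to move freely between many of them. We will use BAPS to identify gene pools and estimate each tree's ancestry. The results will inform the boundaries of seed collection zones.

Agreement among replicates will not be our acceptance criterion. The maximum K in BAPS also sets how fine the initial partition is, so modest values can repeatedly lose small, weakly distinct gene pools in a sample this large.

We will first cluster whole woodlands in ten runs at K = 30. The highest log marginal likelihood (logML) will be the minimum acceptable score, because that solution is itself a valid partition of trees.

Using identical trees, loci and likelihood model, we will then cluster individuals in replicate at maxima of 100, 300, 500 and 800. These values are provisional, and we will go higher until logML reaches or exceeds the woodland score and ceases to rise. Software permitting, we will also initialize a search from the best woodland partition.

Admixture will be estimated from the top-scoring partition, after comparing membership between routes and screening small clusters for close relatives. We will report every maximum and both levels of scores, describing the result as the best partition found.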